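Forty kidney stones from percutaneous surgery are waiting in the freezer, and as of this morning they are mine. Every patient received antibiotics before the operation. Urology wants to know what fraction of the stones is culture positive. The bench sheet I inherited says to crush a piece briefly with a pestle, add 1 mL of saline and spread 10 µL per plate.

The crushing step could decide my answer. Treated stones may carry only a few hundred recoverable CFU/mL, and my plates bottom out at 100, so cells left inside coarse pieces can turn a positive into a negative. Brief grinding might cost me roughly a quarter of the positives, though that figure is tentative. I will instead beat each piece with metal beads in its 1 mL, once, for 15 seconds at about 8,000 rpm, which appears to release more than it kills. Sparse growth gets identified too. Grinding some matched pieces will show me the gap here.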